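A biochemist naturally assumes that once a protein's solubilizing tag has been removed, any droplets it can form will soon appear. Yet weakly interacting variants may stay clear for half a day, probably because nucleation is slow, and be dismissed as unable to condense.

A microbiologist similarly expects resistant colonies within two days. On sulfonamide plates, resistant E. coli mutants grow so slowly that they need about a week. Each observer has borrowed a deadline from faster cases.

**Worked case**

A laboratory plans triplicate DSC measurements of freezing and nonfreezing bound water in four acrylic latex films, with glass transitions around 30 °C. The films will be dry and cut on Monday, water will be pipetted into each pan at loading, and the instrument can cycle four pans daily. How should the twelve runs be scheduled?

The timetable allows for measuring but hardly any time for the samples to change, so a late response will be recorded as none. Water uptake, like condensation or colony growth, probably outlasts the allotted wait. Triplicates could agree closely while all missing the freezing bound peak and understating total bound water by about 15–50%.

Build the schedule around seven days' immersion in excess deionized water before loading, in place of wetting in the pan. Start one weighed piece of each formulation on Monday, another set on Tuesday and a third on Wednesday, and scan each set a week later. Weigh companion pieces daily, and report any formulation without a plateau as a seven-day value.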